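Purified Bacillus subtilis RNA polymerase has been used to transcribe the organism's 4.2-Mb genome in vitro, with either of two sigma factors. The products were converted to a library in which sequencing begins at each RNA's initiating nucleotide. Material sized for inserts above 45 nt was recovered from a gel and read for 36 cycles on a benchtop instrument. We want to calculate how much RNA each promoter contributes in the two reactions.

An insert of length L supplies the first min(L, 36) bases of its read, and adapter follows. A perfect gel would ensure L > 45, but real gels can pass enough short inserts to put adapter in roughly half the reads.

Suppose a promoter contributes N inserts, of which a fraction f leave too much adapter for end-to-end alignment. Its observed count is N(1 − f). Because f varies among promoters, no overall scaling repairs the loss.

The starting position nevertheless survives in the prefix. Therefore, find and trim the adapter, align, and test the remaining reads for exact matches at successively shorter prefix lengths. Two strands offer 2G positions, so a k-base prefix has about 2G/4^k accidental matches. For this genome, that is 0.5 at 12 nt and 0.03 at 14 nt, suggesting a floor of 14–16 nt.

Finally, summing over L would erase real differences among promoters. Count by position, strand and insert length, assigning 1/n to each of n equally good locations. A shortened match establishes L only if adapter comes next, so keep other rescued prefixes apart.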